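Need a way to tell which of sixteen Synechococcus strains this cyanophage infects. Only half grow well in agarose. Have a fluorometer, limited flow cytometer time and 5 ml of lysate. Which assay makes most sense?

Use a liquid growth inhibition assay, following pigment fluorescence against uninfected controls. It treats all sixteen strains alike and needs little lysate.

Set up exponentially growing cultures at roughly 10^6 to 10^7 cells/ml, with three infected and three control replicates each, plus the known host. In 96-well plates, add 10 µl of filtered lysate to 200 µl of culture, which uses about 0.5 ml overall. If your fluorometer only takes tubes, 20 µl in 2 ml uses about 1 ml. Keep the usual light and temperature, and read chlorophyll or each strain's main phycobiliprotein at the same time daily for 10 to 14 days. Fill the edge wells with water to limit evaporation.

A collapse suggests infection, but lysate can kill without replicating. Confirm positives with a thousandfold dilution of lysate, or by passing diluted filtrate into fresh culture.

Save supernatants from the start and from a few later days, because inefficient hosts may make phage without visibly declining. For doubtful strains, look for a rise in titre on the known host, using plaques if it grows in agarose and endpoint dilution otherwise. Reserve the cytometer for cases where fluorescence is hard to interpret, since fading pigment doesn't always mean lysis.

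Titre the lysate first, and if it's weak, amplify some on the known host so that negatives are convincing.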